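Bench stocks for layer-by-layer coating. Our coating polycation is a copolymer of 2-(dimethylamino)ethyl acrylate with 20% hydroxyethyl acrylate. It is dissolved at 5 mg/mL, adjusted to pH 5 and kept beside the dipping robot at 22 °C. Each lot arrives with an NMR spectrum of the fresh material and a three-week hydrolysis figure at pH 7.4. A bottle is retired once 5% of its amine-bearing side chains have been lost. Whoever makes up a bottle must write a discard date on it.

Base the date on rates at pH 5. Do not scale the lot's figure tenfold per pH unit. That predicts a 250-fold slowdown, whereas the real one is roughly sixfold on the first day and twentyfold afterwards. Neighbouring amino groups may be responsible, although this is unproven.

1. Convert the allowed loss L to a budget, B = −ln(1 − L), which is 0.051 here. Subtract −ln(1 − x0) for any fraction x0 already hydrolysed, because that counts against the specification.
2. Assign a provisional limit of B/k1, where k1 is the initial rate constant. Taking 0.016 per day gives about three days for intact polymer. Use the initial rate because hydrolysis slows with time, so a three-week average hides the early loss.
3. If you need longer, follow the released dimethylaminoethanol fraction x by proton NMR in the actual formulation. Measure immediately, several times that day, and daily for at least a week, so that both phases are captured.
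4. Check pH at every reading, since the polymer can overwhelm a weak buffer. Prefer phosphate or citrate–phosphate to acetate.
5. Plot −ln(1 − x) against time and fit an early slope k1 and a late slope k2. Let the data set the breakpoint t1, which should be near one day.
6. If B ≤ k1·t1, the limit is B/k1. Otherwise use t1 + (B − k1·t1)/k2, which charges the fast phase to the budget first. Use upper confidence bounds on both rates so that uncertainty shortens the date.
7. Age a separate batch to that date and check it, because the fit describes only one preparation.

The provisional rate is a starting estimate for 5 mg/mL in deuterated phosphate saline at 22 °C. Remeasure for other temperatures, charged comonomers or complexed polymer, and do not apply it to the much more stable methacrylate.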